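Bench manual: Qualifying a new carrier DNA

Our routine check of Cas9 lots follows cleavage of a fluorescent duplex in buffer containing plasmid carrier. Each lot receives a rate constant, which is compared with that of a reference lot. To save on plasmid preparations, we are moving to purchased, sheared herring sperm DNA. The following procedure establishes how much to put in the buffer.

Matching the old carrier's mass is unreliable, since fragmented genomic DNA can suppress cleavage much more strongly.

1. Run separate dilution series of both carriers, including zero. Herring DNA's potency needs checking directly.
2. Follow reactions from seconds to two hours, fitting plateau height alongside rate without endpoint normalization. Wild-type can pass a rate check while leaving most substrate intact.
3. Include any PAM-relaxed enzymes, because their product can disappear entirely.
4. Adopt a concentration that preserves acceptable yield and speed for every enzyme, so good lots remain distinguishable from bad.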